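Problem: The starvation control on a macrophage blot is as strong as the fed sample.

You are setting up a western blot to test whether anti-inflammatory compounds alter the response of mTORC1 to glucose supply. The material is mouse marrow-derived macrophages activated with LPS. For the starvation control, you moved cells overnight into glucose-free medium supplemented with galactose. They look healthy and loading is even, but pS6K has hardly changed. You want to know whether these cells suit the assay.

Rejecting the cells as insensitive to glucose would be premature, because this control may never have lacked energy. Activated dendritic cells in galactose shut down nitric oxide production and respire enough to leave AMPK inactive and mTORC1 working. Macrophages may behave similarly, although that pattern cannot be assumed to transfer.

To diagnose it, probe your existing lysates for pACC. If galactose has not raised it, there is no sign that the control engaged AMPK. You can also subtract oxygen consumption after oligomycin from basal consumption. A higher value in galactose points to respiratory compensation.

To fix it, remake the control with reduced glucose and leave out the galactose. Activate for 8 hours in normal medium, wash, and culture for about 20 hours with dialysed serum and 10, 2, 1 or 0 mM glucose. Run 20 nM rapamycin alongside to confirm that the band can disappear. Choose a concentration at which pACC rises, pS6K and pS6 fall, and the cells survive. Do not accept HIF1α loss as proof that the control works, since it can occur with mTORC1 still active.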